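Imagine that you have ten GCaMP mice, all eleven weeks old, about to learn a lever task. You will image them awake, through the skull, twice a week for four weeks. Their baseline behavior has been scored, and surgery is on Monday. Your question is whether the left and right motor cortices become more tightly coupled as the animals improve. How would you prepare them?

Get every bubble out before the window hardens. That matters most, because each hidden spot in one motor cortex also ruins the correlation for its partner.

To give yourself time, use NOA61, an optical glue that sets only under ultraviolet light. Cyanoacrylate and methacrylate won't wait for you, and their drying flaws can emerge when it is too late for repair.

So attach your plate and allow ten minutes. Dab NOA61 in the middle of the dry skull, lay on a 10 mm coverslip, and feed in more from the sides. Now look through the microscope and chase those bubbles out. Cover the eyes and cure at 310–330 nm for about two to five minutes. Try a spare drop first, because needless exposure means needless heat.

Should you clear the bone chemically? No. EDTA buys no measurable visibility, and urea with detergent looks lovely at first but usually deteriorates within weeks.

Not every lab gets the same results with this window, so measure your own obscured fraction on Monday and every week afterward.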